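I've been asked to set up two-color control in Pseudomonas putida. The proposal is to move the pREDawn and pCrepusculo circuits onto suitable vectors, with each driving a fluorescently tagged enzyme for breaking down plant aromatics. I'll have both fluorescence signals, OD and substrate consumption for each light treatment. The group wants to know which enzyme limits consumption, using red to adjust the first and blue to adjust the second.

My conclusion depends on red moving only the first enzyme. In E. coli CmpX13 with fluorescent reporters, this pair fails that requirement: pCrepusculo's signal per OD is lower without red than with it. I can't assume the same in P. putida, but if it carries over, I could name the wrong enzyme as limiting.

I'd rather port inverter-free pREDusk, which leaves pCrepusculo independent in E. coli. That means red turns the first enzyme off, and I should budget for about sevenfold less maximal output. I'll hold blue at moderate levels, since very strong blue may trigger either red circuit.

A new host needs its own check. After confirming that both circuits switch, I'll cross red and blue intensities from zero to my working maximum, pulsing 624 nm and 463 nm together for 20 seconds on and 180 off. Each tag per OD must track only its own color.

I'll consider pREDawn only if enzyme levels prove too low and it passes that grid in triplicate. The first build gets pREDusk.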